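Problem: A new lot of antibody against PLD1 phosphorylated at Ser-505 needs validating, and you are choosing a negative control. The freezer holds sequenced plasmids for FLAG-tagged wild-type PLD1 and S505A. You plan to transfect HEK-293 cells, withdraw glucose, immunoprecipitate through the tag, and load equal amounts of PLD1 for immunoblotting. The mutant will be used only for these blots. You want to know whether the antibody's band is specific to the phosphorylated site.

A phospho-specific band arises when an antibody binds a phosphorylated residue and its neighbors on denatured protein fixed to a membrane. The signal depends on how much protein is present and how much of it carries the phosphate. A negative control must therefore be present in the lane and unable to be phosphorylated at that position.

The choice of substitution at Ser-505 matters when a mutant is used to test regulation of lipase activity or a process downstream of it. Alanine there seems to remove basal activity, although support for this is slight, and an inactive enzyme's failure to respond reveals nothing. Those experiments call for S505Q, which retains basal activity. Here the mutant only supplies protein for a blot, and PLD1 loading is matched. Whether it can hydrolyze lipid has no bearing on the result.

Validate the antibody in the usual way.

1. Transfect wild type, S505A and empty vector. Prepare fed and glucose-deprived cultures of each, so that AMPK is activated in one set.
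2. Lyse the cells on ice with protease and phosphatase inhibitors to preserve the modification, and immunoprecipitate with anti-FLAG.
3. Reserve some stimulated wild-type material, wash out the inhibitors, and treat it with lambda phosphatase. This tests dependence on the phosphate, while the mutant tests dependence on the site.
4. Load equal amounts of PLD1, with an equivalent volume of the vector sample, and probe with the new antibody.
5. Probe for FLAG or total PLD1 to confirm that a blank mutant lane contains as much protein as the wild-type lane.

A band that persists in the mutant or after complete dephosphorylation points to unwanted binding, so adjust the dilution and blocking and repeat.

Use the S505A plasmid you already have. Accept the lot if the wild-type band strengthens on glucose withdrawal, disappears with phosphatase and is absent from the equally loaded mutant.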